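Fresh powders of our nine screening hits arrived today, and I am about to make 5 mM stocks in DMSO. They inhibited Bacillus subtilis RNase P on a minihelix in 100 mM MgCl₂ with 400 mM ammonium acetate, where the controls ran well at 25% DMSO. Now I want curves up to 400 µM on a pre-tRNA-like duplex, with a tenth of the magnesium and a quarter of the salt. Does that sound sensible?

Leave the powders dry for another day. Your design needs 100 × 0.4 mM / 5 mM, or 8% DMSO, which is likely to inhibit by itself. Tolerance depends on substrate and buffer as well as enzyme, and yours could now be around 2% or less. Because it cannot be predicted precisely, run the duplex reaction at 0, 0.5, 1, 2, 5 and 8% first. Keep DMSO if initial rates hold steady. Otherwise, try making the stocks in PEG 200, after confirming that the compounds dissolve and that 8% PEG preserves cleavage.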